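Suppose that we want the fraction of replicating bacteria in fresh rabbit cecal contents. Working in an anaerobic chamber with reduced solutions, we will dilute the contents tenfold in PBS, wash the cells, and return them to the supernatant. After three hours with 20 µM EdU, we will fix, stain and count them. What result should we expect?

Oxygen damage is the obvious worry, but the chamber and reduced solutions address it. Less obvious is that cells must build new material from a watered-down supply. An inadequate supply lowers output even when the machinery is sound. Stretched mouse muscle, for instance, detectably increases protein synthesis in complete medium but not in simple supplemented buffer, possibly because some nutrient is lacking.

Here the supply is diluted cecal fluid and the output is DNA, so we should suspect a misleadingly low fraction.

Mouse fecal bacteria give essentially no labeling in diluted supernatant, probably because it cannot support replication, while a 1:1 mixture with reduced BHI labels much like pure broth. Rabbit material needs its own check. Compare 0, 25, 50, 75 and 100% broth, subtract no-EdU background, and adopt the least broth that roughly matches pure broth. Report the result as replication potential in that medium.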